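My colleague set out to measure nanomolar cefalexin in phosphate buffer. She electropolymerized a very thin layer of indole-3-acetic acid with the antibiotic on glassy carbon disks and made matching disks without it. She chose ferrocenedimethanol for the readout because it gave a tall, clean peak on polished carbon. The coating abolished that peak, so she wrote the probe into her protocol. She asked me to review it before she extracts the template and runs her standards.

The probe was chosen too early. Before extraction, this coating blocks ferrocenedimethanol, hexaammineruthenium and ferricyanide alike. Extraction opens pores and can remove half the thickness, after which the first two are barely hindered and largely miss rebinding. She should start with ferricyanide. Its suppressed signal on an anionic film is useful, since binding can only lower a current that the film still limits.

I recommend extracting for 30 minutes in stirred 0.1 M NaOH, then reading I₀ in 10 mM ferricyanide in phosphate buffer at pH 7.4. The peak should rise substantially yet remain clearly below the bare value. Complete recovery points to film damage or an unsuitable probe. She should then rinse, incubate in stirred, probe-free standard for about 30 minutes, rinse identically and read I.

The deciding quantity is S = (I₀ − I)/I₀, together with its margin over her control disks, where nonspecific binding can be considerable. Evidence for this probe ranking is narrow, but she can check it by comparing S for each probe on fresh films.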